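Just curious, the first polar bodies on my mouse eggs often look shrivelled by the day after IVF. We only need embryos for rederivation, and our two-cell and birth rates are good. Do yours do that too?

Yes, that's normal for mouse eggs. The first polar body often starts degenerating within hours of ovulation, so by the day after IVF it's commonly shrivelled, fragmented or gone. The plump one you see at the two-cell stage is usually the second polar body, which lasts much longer.

With good two-cell and birth rates, there's nothing to change, and I wouldn't discard any embryos over it. When picking for rederivation, just look for:

- Two reasonably even blastomeres with little fragmentation. A crumbled polar body doesn't count against them.
- An intact zona with no adhering cells or debris, since washing away pathogens depends on that barrier.

If they pass on both counts, wash and transfer as usual.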